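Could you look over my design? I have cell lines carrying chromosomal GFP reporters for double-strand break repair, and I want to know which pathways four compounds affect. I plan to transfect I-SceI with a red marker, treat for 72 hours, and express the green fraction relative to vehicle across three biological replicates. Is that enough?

Add wells without I-SceI for vehicle and every compound, in every line, using the same doses for the full 72 hours. Read these first. A compound that turns cells green by itself can make inhibited repair look normal, and neither replicates nor your red marker will correct that. The evidence comes from one drug in one reporter line, so let your own wells decide.

Where background holds steady, proceed as planned. Where it rises appreciably against the I-SceI-induced signal, label the result confounded. Subtraction is only approximate because the signals may not add.

Retest those compounds with non-replicating reporter plasmids linearized in vitro:

1. Pretreat cells for about two hours.
2. Transfect cut and intact reporters in parallel for each treatment, including your marker.
3. Run flow cytometry at 24 hours, and confirm an unchanged cell cycle.
4. Calculate F as reporter-positive count times mean intensity, divided by the same product for the marker.
5. Compare percent repair, 100 × F(cut)/F(intact), between compound and vehicle.

Plasmids lack native chromatin and replication, so a decrease supports chromosomal inhibition without proving it.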